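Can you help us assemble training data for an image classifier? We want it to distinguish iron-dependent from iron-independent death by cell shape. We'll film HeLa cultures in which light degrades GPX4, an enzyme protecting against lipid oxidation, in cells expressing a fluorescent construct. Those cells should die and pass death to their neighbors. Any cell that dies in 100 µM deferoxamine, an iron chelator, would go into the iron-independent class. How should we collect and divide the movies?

Validate the labels first by comparing deferoxamine with the membrane-permeable chelator 2,2′-bipyridyl, each at 100 µM. In this HeLa setup, deferoxamine suppresses neighbor death while expressing cells go on dying, but bipyridyl prevents both. Your rule would then file iron-dependent deaths in the opposite class, and the classifier could score well just by recognizing which cells died first.

Because other labs' outcomes vary, make the comparison in the cultures you will film. Include vehicle, hold DMSO at 0.1%, and repeat each condition without light. Save outlines of expressing cells before illumination destroys their tag. Calculate death curves separately for those cells and their neighbors.

Rescue of expressing cells by bipyridyl alone calls for two checks. Make sure GPX4 is still degraded, and, as bipyridyl binds other metals, try 3–5 µM ferrostatin-1, a lipid antioxidant, before illumination. If degradation persists and ferrostatin-1 protects, label both populations iron-dependent. Get your other class from a separately validated death trigger, and split training and test movies by independent experiment.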